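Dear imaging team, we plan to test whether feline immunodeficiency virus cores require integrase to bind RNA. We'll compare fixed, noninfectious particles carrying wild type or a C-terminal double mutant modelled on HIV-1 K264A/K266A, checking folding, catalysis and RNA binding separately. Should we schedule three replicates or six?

Dear colleagues, either number leaves your mechanism resting on one alteration, and overlapping functions often disappear together. A double mutant of the scaffold TKS5 makes lipids look essential for its localisation because it also breaks a protein association. Replicating your comparison could likewise reinforce an overstated role for RNA.

In HIV-1, the RNA-binding residues also bind INI1/SMARCB1, and K264A/K266A impairs both similarly in the isolated domain. Folding and catalysis tests leave this undetected. We can't assume the feline virus behaves alike, so first check whether its wild-type domain binds the host's INI1, using the equivalent of human residues 183–304 at about 100 mM NaCl. If so, test your mutant against INI1 and RNA in parallel. Should both fall, size the imaging study to show only that this surface matters.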